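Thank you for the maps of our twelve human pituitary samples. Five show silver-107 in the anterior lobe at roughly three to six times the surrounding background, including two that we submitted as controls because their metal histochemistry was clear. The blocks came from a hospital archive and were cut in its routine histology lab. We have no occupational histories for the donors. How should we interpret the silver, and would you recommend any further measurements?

I would treat the silver as probably real and low in level, but provisional until you have excluded laboratory contamination. Clear histochemistry does not contradict it, because autometallography, although very sensitive, detects only certain deposits, chiefly sulphides and selenides, whereas ablation measures total silver. The two controls may hold silver in a form that the stain cannot develop, and should be described as stain-negative rather than metal-free. In future, map samples whatever their staining, and confirm controls by both methods, since each can miss metal that the other finds.

Uptake during life is plausible without occupational exposure, since dental amalgam, diet, medicines and wound dressings all contribute silver. The maps cannot identify the source or establish harm, and three to six times background is not a concentration. The main alternative is carryover in the histology lab, where silver reticulin stains are often used on pituitaries. Signal that follows groups of cells favours uptake, while streaks, edge deposits or silver in bare wax favour contamination.

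The most useful next step is to recut the five positives and two negatives in a lab that does no silver staining. Trim well into each block, use a fresh blade and clean water, and cut a blank wax block alongside. Submit unstained sections, since autometallography itself adds silver. Measure both silver-107 and silver-109, which should give a ratio near 1.08. A clear departure suggests interference, such as zinc argide or zirconium oxide, although the correct ratio does not exclude contamination.

In the same run, I would include phosphorus to outline the tissue, selenium and mercury to look for shared deposits, and matrix-matched standards to estimate concentrations. If the pattern recurs at depth, immunostaining adjacent sections for pituitary hormones will suggest which cells are involved. If it disappears, the original sections were probably contaminated.

Recutting cannot exclude silver acquired during fixation or processing, so check whether the positives share a year or processing batch, and test unrelated blocks from that period. Frozen or separately processed tissue from the same donors, analysed by digestion ICP-MS, would be the best independent check.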